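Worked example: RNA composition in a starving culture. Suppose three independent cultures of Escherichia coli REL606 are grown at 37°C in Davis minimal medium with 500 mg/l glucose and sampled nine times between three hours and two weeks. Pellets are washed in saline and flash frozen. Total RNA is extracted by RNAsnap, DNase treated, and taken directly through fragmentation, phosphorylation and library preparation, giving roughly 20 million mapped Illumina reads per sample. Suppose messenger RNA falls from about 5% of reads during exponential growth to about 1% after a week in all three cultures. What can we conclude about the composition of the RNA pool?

The libraries were made without ribosomal RNA depletion. That matters because the messenger fraction after depletion would largely reflect how well the removal worked. Here, ribosomal RNA stays in the denominator, so read share can track the composition of the pool.

Read share is still an imperfect measure of mass, since structured, heavily modified transfer RNAs are copied inefficiently. However, every sample went through the same preparation, so this bias affects the exact percentages much more than the trend, and is unlikely to create a fivefold change. Counting noise is negligible: 5% and 1% correspond to roughly one million and 200,000 reads, and all three cultures agree.

We can conclude that messenger RNA makes up a substantially smaller share of the RNA pool after a week, falling roughly fivefold relative to a total dominated by ribosomal and transfer RNA. This is a statement about proportions, as amounts per cell were not measured. The starving culture's RNA has shifted further towards the stable species.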